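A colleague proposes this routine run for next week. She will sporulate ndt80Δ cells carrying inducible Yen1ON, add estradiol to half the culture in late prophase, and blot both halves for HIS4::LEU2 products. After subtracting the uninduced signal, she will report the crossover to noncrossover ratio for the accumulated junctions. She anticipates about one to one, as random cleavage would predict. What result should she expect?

She should expect the added products to favor crossovers. Double-strand breaks go on forming in an ndt80Δ arrest, and Yen1ON gives a crossover skew as long as they do. The roughly even outcome appears once breakage stops. Her subtraction properly removes background noncrossovers, but it leaves this skew in place, so the number would not describe the accumulated junctions alone.

Her uninduced half should reveal the trouble as a steady climb in noncrossovers. If it does, she should move to a REC104-FRB anchor-away strain. At seven hours, when most cells are fully synapsed, half gets 1 µg/mL rapamycin to end break formation and half gets DMSO. An hour later, each is divided between 4 µM β-estradiol and vehicle. Products should level off with rapamycin alone.

Her planned subtraction then applies to the DMSO pair, which shows the outcome with breaks continuing. For the accumulated junctions, I recommend that she report the crossover increase divided by the noncrossover increase between eight and twelve hours in the induced rapamycin flask.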